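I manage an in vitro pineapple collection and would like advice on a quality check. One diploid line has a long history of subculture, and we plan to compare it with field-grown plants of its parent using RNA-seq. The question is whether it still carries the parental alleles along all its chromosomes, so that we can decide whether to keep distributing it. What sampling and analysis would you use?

A quick analysis that accepts only changes found in every replicate could pass your line even though most of its plants carry a large loss. This is known for one chromosome of one triploid banana line, where plantlets carry different losses and plants can be chimeric. A single sample with the alleles present cancels the call. It has not been established for pineapple, but being a different crop or a diploid is no reason to assume safety.

Sequence two to four separate plantlets and four parent plants. If you make several libraries from one extract, merge them into one sample.

Build a panel of sites heterozygous in all four parent plants. Calls need a depth greater than 10 and more than five reads for each allele called. Take one plantlet at a time and plot its homozygous panel sites along the chromosomes. Treat each parent plant the same way, using the other three as its reference, to reveal the background.

Follow up every cluster that exceeds this background and crosses neighboring genes, even if only one plantlet has it. Reject solitary low-depth losses surrounded by parental ratios. Test the candidates in genomic DNA, as a silenced allele also disappears from RNA.

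A loss found once could be rare or widespread. A reasonable design, though untested against other designs, is to genotype roots from about 50 plantlets. Add three leaves, one stem sample and three roots from each of three plants, with the same tissues from the parent. Banana sampling also includes one rhizome sample, for which I would use the stem base here. The extra organs matter because roots alone can conceal chimerism.

If no clusters emerge, record that none were detected in the sampled plants, without certifying uniformity. If DNA confirms a loss, base your distribution decision on the wider survey.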